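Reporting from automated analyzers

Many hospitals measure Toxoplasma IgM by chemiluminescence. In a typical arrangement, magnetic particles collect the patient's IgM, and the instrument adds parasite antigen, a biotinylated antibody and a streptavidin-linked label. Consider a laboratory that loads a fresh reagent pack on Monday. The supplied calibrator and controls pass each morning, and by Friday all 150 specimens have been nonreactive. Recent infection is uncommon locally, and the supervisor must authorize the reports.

Specific light from a patient's specimen requires every link to hold: capture antibody, IgM, antigen, detection antibody and label. A control vouches only for the links it uses. One made of biotinylated IgM joins particle to label directly, and glows normally even when failed antigen or detection antibody silences every true positive. Neither automation nor low prevalence excludes this.

The supervisor should therefore hold the reports and repeat the specimens with a negative serum and an independently confirmed Toxoplasma IgM serum in each run. A reliably weak positive is best, because a strong one can survive considerable loss of sensitivity. Nonreactive results are authorized only when that serum is reactive. Its signal and cutoff ratio should be charted, with limits at the mean ± 3 standard deviations of good runs, and future lots screened beforehand with 8 to 10 known sera.

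How many systems use such surrogate controls is unknown. Ask the manufacturer or, where the instrument permits, omit antigen and detection antibody. A control that still glows bypasses them.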